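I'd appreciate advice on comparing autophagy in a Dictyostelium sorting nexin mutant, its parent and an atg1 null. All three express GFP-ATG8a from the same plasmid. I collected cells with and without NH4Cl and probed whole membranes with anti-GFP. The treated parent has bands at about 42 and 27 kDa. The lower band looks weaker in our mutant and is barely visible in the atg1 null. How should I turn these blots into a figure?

The fragment that reports autophagy is whichever part of the fusion resists lysosomal digestion. With tandem RFP-GFP-ATG8a, that can be the joined fluorophores at about 54 kDa, and scoring free GFP then misses the product. Your fusion carries GFP alone, so no such pair can form. The usual free GFP measurement is right, and its near absence in the atg1 null supports that.

1. Choose an exposure in which neither band is saturated.
2. Measure free GFP at 27 kDa and intact GFP-ATG8a at 42 kDa, subtracting local background from each.
3. For every lane, calculate free GFP / (free GFP + GFP-ATG8a).
4. Compare strains that received identical NH4Cl treatment, because slowing lysosomal digestion changes how much fragment accumulates. Show untreated samples alongside them.
5. Repeat with independent cultures and plot each replicate beside a representative blot.

A consistently smaller fraction in the sorting nexin mutant would support impaired autophagic degradation, with the atg1 null showing how low the measurement goes. Label the axis "fraction cleaved", since these values do not give an absolute rate.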